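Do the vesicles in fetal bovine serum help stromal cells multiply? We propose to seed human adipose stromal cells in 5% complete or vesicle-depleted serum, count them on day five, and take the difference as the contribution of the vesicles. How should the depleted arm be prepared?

Routine 100 kDa filtration removes most protein too, spoiling that subtraction. Slower growth could reflect missing growth factors or missing adhesion proteins. The difference measures everything removed, so we need comparable particle removal with less collateral loss. Polyethylene glycol leaves roughly fourfold more protein and preserves these cells' growth. Incubate serum with 10% PEG 6000 overnight at 4°C, centrifuge at 1,500 × g for 30 minutes and use 5% sterile-filtered supernatant. Compare cell counts against 4% complete serum with and without matching PEG, switching to ultracentrifuged diluted serum if PEG itself alters proliferation.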